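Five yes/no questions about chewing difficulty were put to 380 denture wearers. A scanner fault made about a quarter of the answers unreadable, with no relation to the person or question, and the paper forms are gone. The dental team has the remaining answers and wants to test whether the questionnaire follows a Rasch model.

Each answer is a chance event, with yes probability p = 1/(1 + exp(δ − θ)) for trait θ and item difficulty δ. Thus m similar gaps should hold about mp yeses. Choosing the likeliest answer supplies m when p exceeds one half, an excess of m(1 − p), and otherwise none. No refitted smooth curve absorbs this step, so the Q1 fit test can reject a true model most of the time. Drawing yes with probability p restores the expected count. More simply, omit missing answers from each person's likelihood, integrate over θ, and maximise. Either route brings rejection much nearer nominal.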